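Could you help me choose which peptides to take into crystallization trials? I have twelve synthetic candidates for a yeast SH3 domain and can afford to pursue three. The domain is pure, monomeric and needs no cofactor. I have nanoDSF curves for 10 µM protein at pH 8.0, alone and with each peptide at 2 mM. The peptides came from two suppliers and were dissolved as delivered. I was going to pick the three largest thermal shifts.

First establish that the shifts belong to the peptides. Even a domain with no known metal site can bind stray zinc through surface histidines, carboxylates and its terminal amine. That may raise your baseline. More seriously for your ranking, each peptide can bring a different amount of metal. At 2 mM, a 0.5 mol% impurity would match your protein concentration, and subtracting a common baseline cannot correct for it.

1. Set aside half the protein and some of each peptide untreated.
2. Wash Chelex resin and exchange it into assay buffer until it remains at pH 8.0, as it starts out alkaline.
3. Treat the protein, the buffer and every peptide stock individually. Begin with 50 mg resin per mL and an hour of gentle mixing.
4. Take the solutions off the resin into metal-free plastic. Check pH and both protein and peptide concentrations, since losses would also distort the ranking.
5. Run the treated and untreated panels, including protein alone, in triplicate with concentrations and ramp rate matched. Repeat at any other pH you intend to report.
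6. For each condition, subtract treated Tm from untreated Tm. Where the gap clearly exceeds replicate variation, confirm that about 1 mM EDTA gives a similar Tm and that another round of resin lowers it no further. Add back about one equivalent of the suspected metal, because a rebound helps exclude damage. ICP-MS can identify the element.
7. Rank candidates by Tm(treated, with peptide) − Tm(treated, alone), and record the treatment with your results.

Choose your three from the largest shifts that persist, remembering that thermal shifts are only a rough guide to affinity. A shift that vanishes may reflect contamination or binding that requires metal. How often this affects screens is not established, and your order may hold. If neither Chelex nor EDTA changes the melts, go ahead with your original selection.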